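An imaging physicist would expect switching off the lights to end their interference with deuterium scans. Radio noise can nevertheless persist, probably from lamp drivers that stay powered until the breaker is opened, so the switch appears to make no difference.

An electrophysiologist would expect the Y512A mutation to hold a chloride channel's slow gate open. It still closes, distorting estimates for the fast gate. Each trusts an incomplete shutdown.

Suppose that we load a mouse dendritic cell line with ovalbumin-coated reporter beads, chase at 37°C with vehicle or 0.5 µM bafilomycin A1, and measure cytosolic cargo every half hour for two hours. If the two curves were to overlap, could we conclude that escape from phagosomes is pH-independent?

Here too, a shutdown goes unverified, and surviving activity could still shape the readout.

| Case | Intended stop | Possible remainder |
|---|---|---|
| Scanner | Wall switch | Radio noise |
| Channel | Mutation | Slow closures |
| Phagosome | Bafilomycin | Mild acidity |

Overlapping curves could therefore understate the role of pH.

They support no more than "strong acidification is not required". This dose can permit escape that ammonium chloride abolishes, probably because some acidification remains. Published experience is mixed, so check your cells:

- Record pHrodo bead fluorescence throughout, against both starting and vehicle values.
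- Test escape with ammonium chloride continuously present, at the lowest level that flattens this signal.
- Treat a block by the base as suggestive, because it also alters trafficking.
- Claim independence, within assay sensitivity, only if escape withstands both drugs with neutralisation verified.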